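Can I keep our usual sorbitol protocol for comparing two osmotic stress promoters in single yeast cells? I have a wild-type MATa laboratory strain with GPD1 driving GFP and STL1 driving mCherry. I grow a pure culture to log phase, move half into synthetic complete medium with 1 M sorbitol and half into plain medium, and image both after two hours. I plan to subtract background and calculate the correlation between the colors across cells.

Yes, you can keep it. Sorbitol becomes a concern when yeast also receive mating pheromone, because that combination can kill a sizable minority, and the dead cells can imitate a red reporter. KCl is the better default in those experiments. Your cells receive only sorbitol, which wild-type yeast normally tolerate well, so there is no reason to change osmolyte. Segment the cells with your routine quality checks, subtract background, and correct for bleed-through. Use the plain-medium culture as the baseline for induction, then calculate the correlation within each condition as planned.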